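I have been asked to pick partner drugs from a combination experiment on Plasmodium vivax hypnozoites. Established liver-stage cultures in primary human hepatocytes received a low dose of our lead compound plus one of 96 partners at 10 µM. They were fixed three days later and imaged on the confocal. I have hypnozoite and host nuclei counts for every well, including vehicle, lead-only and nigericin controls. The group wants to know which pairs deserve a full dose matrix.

Normally I would keep the pairs with the fewest hypnozoites and drop the rest, but that assumes a damaged parasite always disappears. It stays countable until it is cleared, and clearance appears to need healthy hepatocytes. A good pair dosed high enough to hurt the host could therefore look like vehicle.

So I will sort by nuclei first. Any pair that loses roughly 20% or more is unresolved and gets retested, even if its parasite count has not moved. I will repeat it with the partner at 1 and 0.1 µM and the lead unchanged, provided the lead alone spares the nuclei.

Inhibition is 100 × (vehicle − test)/(vehicle − nigericin). Nontoxic pairs advance if they exceed about 75% and beat the lead alone. Retested pairs must do so reproducibly without nuclei loss, because toxicity can also lower counts nonspecifically.

Most will probably prove nonselective. The mechanism is unproven, and I don't know how often this masking affects combinations, so I will plot both counts against dose and see whether parasites reappear where nuclei decline.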